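A low rate and a zero rate look alike if you stop watching soon enough. Trouble follows whenever the stopping time comes from something quicker than your subject.

In one immune assay, chemically stimulated blood glows as its neutrophils release oxidants. A half-hour recording covers the peak reported for pigs, but ends while horse blood is still brightening, so horses seem feeble responders. The delay's cause is unknown and may partly lie in protocol differences.

In bacterial genetics, resistant mutants are recognised as colonies inside an antibiotic's zone of clearance. The standard two-day wait misses those resistant to sulfonamides, which grow very slowly under the drug. Their plates need roughly seven days.

**Exercise**

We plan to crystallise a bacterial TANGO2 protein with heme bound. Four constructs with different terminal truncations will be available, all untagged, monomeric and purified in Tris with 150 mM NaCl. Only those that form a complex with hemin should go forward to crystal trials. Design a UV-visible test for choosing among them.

**Solution**

We must sort candidates into capable and incapable without knowing their speed. Each construct is like a mutant on the plate, and its Soret peak is the colony. Reading within the conventional hour could reject usable constructs, perhaps all four. The blood assay adds a warning that a small signal may still be climbing.

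Neither example supplies the timing or the chemistry. A TANGO2 protein can require more than four hours to display its peak near 412 nm with ferric hemin, and responds sooner and more strongly with DTT. Preference for ferrous heme is a plausible but unproven explanation.

Give each construct two reactions containing 10 µM protein and 10 µM hemin, one with 5 mM fresh DTT and one without. Incubate at 20 °C away from light, scanning at the start, at thirty minutes and hourly. Subtract matched protein and hemin controls, and reject no construct before about six hours.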